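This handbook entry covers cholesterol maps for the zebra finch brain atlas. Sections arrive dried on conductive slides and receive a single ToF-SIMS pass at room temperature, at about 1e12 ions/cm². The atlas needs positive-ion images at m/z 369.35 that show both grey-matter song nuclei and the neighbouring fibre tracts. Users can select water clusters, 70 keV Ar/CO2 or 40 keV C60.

1. Select water first, at about 0.20 eV/u, because it aids ionisation and reveals grey-matter cholesterol.
2. Do not pick Ar/CO2 for its softness. Signal also requires ejection and ionisation, and C60 generally gives more here despite breaking more molecules.
3. Compare beams on spare sections at one dose, since rankings may shift with tissue and instrument. Average counts/(dose × area) from about five patches each of grey and white matter.
4. Recheck dark nuclei with water, because both Ar/CO2 and C60 can miss cholesterol that is present.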